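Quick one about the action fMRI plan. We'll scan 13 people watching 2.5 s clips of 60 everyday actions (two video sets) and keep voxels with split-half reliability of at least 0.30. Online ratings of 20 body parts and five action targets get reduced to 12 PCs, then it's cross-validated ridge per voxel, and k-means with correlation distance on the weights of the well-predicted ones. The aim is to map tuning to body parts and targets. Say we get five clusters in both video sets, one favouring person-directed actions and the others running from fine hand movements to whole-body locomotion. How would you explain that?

I start with what a cluster means here. Correlation distance groups voxels by the shape of their weight profiles, regardless of overall amplitude, so each cluster shares a relative preference across the 12 PCs. Body parts and targets covary in everyday actions: fingers go with small objects, arms with nearby space, legs with distant locations, and faces with other people. I would therefore read each profile as a preference for a bundle of features, after projecting it back onto the original ratings.

I wonder whether k-means could have manufactured the pattern. It will cut a smooth gradient into pieces, and the PCs limit which profiles can appear. But neither makes a voxel predict held-out responses, or makes the same cortex show the same preference with different videos. Provided the cluster maps correspond across sets, I would trust the tuning, while allowing that the four ordered clusters could be sections of one continuum.

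I also wonder about how the actions were filmed. Fine manipulation tends to be shown close up, locomotion in wide scenes, and social actions with faces visible. A second video set removes quirks of individual clips but probably keeps those regularities. That could matter considerably in early visual cortex, though it is less likely to be the whole account in lateral temporal and parietal regions. Comparing against a motion-energy and image-feature model would show how much it contributes.

My explanation would be that responses to observed actions are organized along two broad properties: whether the action is directed at a person, and the spatial scale at which the body engages its surroundings, from fingers on objects, through reaching, to moving through a scene. That fits known preferences for social stimuli, hands and tools, and navigable places. I would present it as a reproducible map of tuning during action observation, without claiming exactly five discrete modules or independence from the visual features that normally accompany those actions.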